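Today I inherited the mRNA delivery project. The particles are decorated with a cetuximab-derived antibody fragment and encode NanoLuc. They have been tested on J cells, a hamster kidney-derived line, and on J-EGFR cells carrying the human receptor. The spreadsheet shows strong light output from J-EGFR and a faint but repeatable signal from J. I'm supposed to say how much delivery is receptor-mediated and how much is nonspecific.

I can't call that faint signal nonspecific yet. Cetuximab misses mouse EGFR, but J cells probably have a hamster version it recognizes. Even a hundredth of the J-EGFR signal could dominate my background estimate.

I'll dose both lines with and without free cetuximab, added an hour early and kept there, titrating from about 80 µg/mL to a plateau. After I subtract vehicle, whatever disappears is receptor-dependent and whatever remains is that line's background. A repeatable drop in J would implicate hamster EGFR, though that explanation stays unproven without a knockdown.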